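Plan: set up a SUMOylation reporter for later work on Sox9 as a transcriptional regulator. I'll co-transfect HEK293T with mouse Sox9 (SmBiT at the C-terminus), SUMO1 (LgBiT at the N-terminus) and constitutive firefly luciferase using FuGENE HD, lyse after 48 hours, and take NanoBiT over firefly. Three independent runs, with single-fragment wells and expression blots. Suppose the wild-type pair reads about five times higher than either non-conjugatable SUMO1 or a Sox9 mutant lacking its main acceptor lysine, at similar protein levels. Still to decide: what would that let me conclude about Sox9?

The signal requires LgBiT on SUMO1 to meet SmBiT on Sox9, so the first question is whether proximity without conjugation could explain it. Chance complementation or non-covalent SUMO binding should largely persist with non-conjugatable SUMO1, while association with other SUMOylated proteins should largely persist with the Sox9 lysine mutant. Both changes lower the signal about fivefold at similar protein levels, which leaves covalent attachment at that lysine as much the simplest explanation. The residual signal may include background and minor acceptor sites.

A second concern is that SmBiT adjoins Sox9's C-terminal transactivation domain and might alter its transcriptional activity. However, the measurement does not depend on Sox9 activating anything, and the firefly control is constitutive. To undermine this result, the eleven-residue tag would have to create modification that depends on Sox9's own known acceptor lysine, which is unlikely. The same tag is also present on both sides of each comparison.

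The result would therefore support the conclusion that tagged Sox9 is conjugated to SUMO1 in HEK293T cells, mainly through that lysine, and that the pair works as a relative SUMOylation reporter. The fivefold difference is the assay window under overexpression, and gives neither the fraction of Sox9 modified nor the endogenous level. It also leaves open what SUMOylation does to transcription. When that later work begins, tagged and untagged Sox9 can be compared on a Sox9-responsive reporter, but the present conclusion does not depend on that comparison.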